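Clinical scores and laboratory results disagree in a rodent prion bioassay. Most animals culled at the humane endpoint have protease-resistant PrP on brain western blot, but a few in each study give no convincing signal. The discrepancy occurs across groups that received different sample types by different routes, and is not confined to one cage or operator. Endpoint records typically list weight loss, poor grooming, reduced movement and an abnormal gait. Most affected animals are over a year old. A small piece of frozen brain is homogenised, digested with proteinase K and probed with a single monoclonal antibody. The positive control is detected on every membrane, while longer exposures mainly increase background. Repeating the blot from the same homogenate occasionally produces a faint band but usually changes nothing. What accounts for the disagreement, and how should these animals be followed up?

Most of these animals probably reached the endpoint through age-related illness. Weight loss, poor grooming, inactivity and abnormal gait also accompany tumours, kidney disease and arthritis. A minority, especially those with faint bands, may have prion infection with low or patchy PrPres that a small sample misses. Disease with mainly protease-sensitive PrP is less likely.

I would follow up in this order:

1. Review clinical and necropsy records blind. Similar culls among age-matched controls support intercurrent disease, while progressive ataxia favours prions.
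2. Prepare a new homogenate including brainstem and thalamus, because repeating the old one repeats any sampling error. Test spleen and cord too.
3. Concentrate PrPres with phosphotungstate and use a second antibody against another epitope. Include digested normal brain to expose incomplete digestion, and a diluted positive to check sensitivity.
4. Examine fixed brain and several cord levels for vacuolation, gliosis and PrP deposition.
5. Test unresolved cases by RT-QuIC or PMCA validated for the strain, reserving secondary bioassay for those that would change your conclusion.

Mice given vCJD or BSE blood products intravenously can have deposits only in the cord, or disease without detectable abnormal PrP. In any such groups, leave unexplained neurological signs or lesions as unresolved even if spleen and amplification tests are negative.

Classify animals as confirmed infected, intercurrent or unresolved, remembering that infection may not have caused the signs. Censor intercurrent deaths and analyse unresolved cases both ways. In future, homogenise one whole half of the brain, fix the other along with cord, and necropsy every endpoint animal.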